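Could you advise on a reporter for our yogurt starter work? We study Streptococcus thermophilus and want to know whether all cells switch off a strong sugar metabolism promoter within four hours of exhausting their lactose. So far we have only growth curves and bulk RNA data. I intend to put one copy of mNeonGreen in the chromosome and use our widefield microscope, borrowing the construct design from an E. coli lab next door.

Compare ssrA degradation tags before committing. In S. pyogenes, the E. coli favorite, ASV, makes single-copy mNeonGreen almost invisible, whereas the supposedly stable LDD stays visible and halves in about three hours without translation. That may not transfer to your species. Build LDD and ASV versions of your organism's own tag, plus untagged and promoterless controls, at one site. Image growing cells first, and discard variants that barely exceed background. Then block translation, follow background-subtracted fluorescence for four hours, and take the mildest visible variant that fades enough to measure.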